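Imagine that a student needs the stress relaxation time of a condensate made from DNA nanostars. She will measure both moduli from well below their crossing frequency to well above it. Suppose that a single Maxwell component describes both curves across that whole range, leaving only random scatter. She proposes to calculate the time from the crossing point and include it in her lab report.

**Question 1. When would a crossing point give a misleading time, and does that apply here?**

It misleads in some reconstituted condensates that have two relaxation times differing by at least a factor of five. If the faster mode's viscosity is greater than roughly one fourth of the slower mode's, the inverse crossover is displaced toward the faster time. One would then fit two components to both moduli and quote the slower time.

Here, one component accounts for both curves on both sides of the crossing. A second mode strong enough to displace the crossing would leave a systematic misfit, such as excess G″ at higher frequencies. There is none, so her proposal is sound.

**Question 2. Why does the crossing give the relaxation time for this sample?**

For one Maxwell component with viscosity η and relaxation time τ, the moduli are:

G′ = ηω²τ/(1 + ω²τ²)

G″ = ηω/(1 + ω²τ²)

Dividing the first by the second gives G′/G″ = ωτ. The moduli are equal when ωτ = 1, so τ is exactly the reciprocal of the angular frequency at that point. The viscosity cancels and cannot bias the answer.

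**Question 3. How should she calculate and report the result?**

First, she finds the neighboring frequencies f₁ and f₂ between which G′ rises above G″.

Second, she calculates y = ln(G′/G″) at each, obtaining a negative y₁ and a positive y₂.

Third, she interpolates to the crossing frequency f using ln f = ln f₁ − y₁(ln f₂ − ln f₁)/(y₂ − y₁).

Fourth, she calculates τ = 1/(2πf), with f in hertz. Forgetting the 2π would make the time about six times too long.

Finally, she repeats the measurement on independent preparations at the same temperature and salt concentration. She should report the mean inverse crossover, with its standard error, as the condensate's relaxation time.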